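Dear colleague,

When a supposedly blank condition produces some of the response you want, a real effect can vanish in the comparison.

Consider immune cells crawling through a collagen droplet. Equal attractant in the gel and its surroundings should give them no direction, yet they can creep outward, possibly because adsorption leaves a faint gradient. Subtract that creep and you can underestimate directed migration. Any blank containing added material may have such activity. Now take your thesis plan.

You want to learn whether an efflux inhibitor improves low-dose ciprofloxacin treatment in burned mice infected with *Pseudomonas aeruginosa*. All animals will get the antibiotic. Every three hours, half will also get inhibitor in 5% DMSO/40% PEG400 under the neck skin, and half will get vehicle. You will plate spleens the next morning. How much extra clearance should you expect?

Your reference receives a considerable chemical load, and any improvement that this causes leaves less available to measure. The vehicle corresponds to the evenly added attractant, and falling counts to the outward creep. I suspect that you will see too little extra clearance, particularly if antibiotic and vehicle bring counts near the detection limit. You might reject a useful combination.

The immunologist can switch baselines, but your solvent accompanies the inhibitor too, so matching cannot rescue the comparison. PEG400 inhibits *P. aeruginosa* at routine strengths, and this mixture can reduce organ counts and inflammation without being injected near the infection. Let inactivity decide your vehicle before solubility does. Try aqueous cyclodextrin, such as the sulfobutylether-β form at 10–20%. After growth curves, pilot it against saline in infected mice receiving ciprofloxacin. Accept only a small shift relative to the expected benefit, and keep both controls afterward.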